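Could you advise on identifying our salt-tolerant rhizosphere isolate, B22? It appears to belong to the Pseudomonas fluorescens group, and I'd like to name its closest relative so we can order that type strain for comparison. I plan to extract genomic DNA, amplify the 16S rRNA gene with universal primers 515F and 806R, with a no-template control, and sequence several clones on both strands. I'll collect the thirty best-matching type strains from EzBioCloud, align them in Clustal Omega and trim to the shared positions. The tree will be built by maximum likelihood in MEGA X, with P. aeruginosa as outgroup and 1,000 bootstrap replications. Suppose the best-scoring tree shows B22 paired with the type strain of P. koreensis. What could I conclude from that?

The limiting quantity is the number of informative positions. Primers 515F and 806R amplify only the V4 region, leaving about 253 bases after primer removal, and trimming reduces every reference to that stretch. Close species in the P. fluorescens group often differ by roughly 1% or less across the full 1,500 bases, with much of that variation outside V4. You should therefore expect zero to two differences from many of your thirty type strains, with several identical. A single PCR error or variant operon could rival the entire signal.

A different tree-building algorithm might change the pairing, but only because the data barely constrain it. Maximum likelihood can return a branching tree even for identical sequences, so B22's partner may be an arbitrary tie on a near-zero branch, probably with poor bootstrap support.

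You could conclude that B22 is a Pseudomonas compatible with the fluorescens group, but not that P. koreensis is its closest relative. Before ordering, sequence rpoD, ideally with gyrB and rpoB, since even full-length 16S often fails here. Better still, obtain a draft genome and order the type strain with the highest average nucleotide identity, taking about 95–96% as the species boundary.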